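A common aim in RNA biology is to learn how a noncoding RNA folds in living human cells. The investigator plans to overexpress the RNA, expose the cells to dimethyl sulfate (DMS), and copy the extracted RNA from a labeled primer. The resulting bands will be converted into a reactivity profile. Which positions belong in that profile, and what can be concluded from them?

Bands arise where reverse transcriptase halts at a methylated base, usually an accessible A or C. Cellular RNA, however, also carries natural modifications. In human telomerase RNA overexpressed in HEK293 cells, some uridines give reproducible bands, and most of these test positive for pseudouridine. Greater reactivity of pseudouridine is the likely cause, though local environment could be responsible. Masking these bands discards information, while blaming unusual folding can mislead. Results differ between laboratories, so the link should be checked in the RNA at hand, particularly with other RNAs, cell types or mutational readouts.

Begin by noting U and G stops that exceed the untreated control across three or more experiments, and compare the uridines with catalogued modifications. Retain them when comparing conditions, since protein partners can suppress them. A 1.5-fold normalized change is a practical cutoff but no proof of contact. Folding restraints are prudently limited to A and C.

The essential test uses the carbodiimide CMCT. To 20 µl of DMS-free total RNA (30 µg), add 80 µl of buffer containing 7 M urea, 4 mM EDTA and 50 mM bicine near pH 9, followed by 20 µl of 1 M CMCT. After 10 minutes at 37 °C, precipitate the RNA. Four hours at 37 °C in 50 mM sodium carbonate and 2 mM EDTA, pH 10.4, removes adducts from G and U but spares those on pseudouridine. Primer extension locates the survivors, and abundant G and U stops suggest incomplete removal.

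Process a no-CMCT sample and a CMCT-treated unmodified transcript alongside. A stop confined to CMCT-treated cellular RNA indicates probable pseudouridine. Its absence invites consideration of local environment, and its presence in either control prevents assignment. A uridine silent with DMS may still be modified.

The profile should therefore retain reproducible uridine stops as possible pseudouridines, with structural conclusions deferred until they are mapped.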